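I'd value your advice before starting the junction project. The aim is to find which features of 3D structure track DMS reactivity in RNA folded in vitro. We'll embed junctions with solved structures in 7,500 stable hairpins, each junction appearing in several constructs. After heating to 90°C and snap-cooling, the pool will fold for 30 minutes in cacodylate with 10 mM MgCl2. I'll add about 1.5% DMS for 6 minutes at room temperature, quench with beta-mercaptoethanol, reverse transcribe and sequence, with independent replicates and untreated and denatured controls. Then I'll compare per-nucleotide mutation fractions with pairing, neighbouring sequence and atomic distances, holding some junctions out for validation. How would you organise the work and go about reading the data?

DMS methylates N1 of adenine and N3 of cytosine, both on the Watson-Crick face, so mutation fractions mainly report how available those atoms are. G and U will say little under these conditions. Snap-cooling favours intramolecular hairpins, and 10 mM magnesium should let the junctions fold, so the design suits your question.

I'd start with a small pilot, checking that the cacodylate holds the pH as DMS hydrolyses and that flanking stems are protected relative to loops. Then I'd aim for a few thousand reads per construct, or roughly 20 to 30 million per sample. Subtract untreated background, use the denatured sample to gauge sequence bias, and normalise consistently across the pool.

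Next I'd compare replicates, then the same junction across constructs. Agreement there tells you that reactivity belongs to the junction and sets a ceiling on what a model can explain.

Finally, model A and C separately, fitting pairing and neighbouring sequence before adding distances. Hold out every copy of a junction together. The 3D features that improve those held-out predictions are your result.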